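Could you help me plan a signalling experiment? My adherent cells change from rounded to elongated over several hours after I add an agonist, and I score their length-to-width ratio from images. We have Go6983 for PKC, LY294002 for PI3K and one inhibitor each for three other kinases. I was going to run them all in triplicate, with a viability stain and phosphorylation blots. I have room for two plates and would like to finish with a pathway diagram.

Use those plates for fewer kinases, with two unrelated inhibitors for each. Your current panel could count one off-target several times. In particular, Go6983 and LY294002 are both reported to affect L-type calcium channels. If elongation needs those channels, you could get consistent triplicates, live cells and convincing blots even though neither kinase drives it.

Here is how I would set up the first run.

1. Look up what else each compound hits at your intended dose, and note anything shared. Check whether your cells have functional L-type channels, since that explanation depends on them.
2. Match LY294002 with wortmannin at no more than 1 µM. Match Go6983 with a different chemical class covering the relevant PKC isoforms. Protect these wells above all others.
3. Include two classes of blocker for any common off-target. For these channels, use nifedipine and diltiazem separately.
4. Run dose series with and without agonist. Be wary when stopping elongation takes far more drug than stopping substrate phosphorylation.
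5. Give activators without agonist, including one for your receptor's usual pathway. They tell you whether activation is enough, which differs from whether it is needed. PMA will not activate atypical PKCs.
6. Make sure negative results are real. Wortmannin is unstable in medium, so replace it during the assay and blot for phospho-Akt through the final time point.
7. Score a second output, such as an induced gene. If it survives a treatment that stops elongation, that suggests a working receptor and separate branches.

Put a kinase in your diagram when independent perturbations agree. If the second compound shuts it down and the cells still elongate, your first hit was probably off-target. Describe anything tested with one compound simply as sensitive to that compound.

Should the channel blockers work, remain cautious, especially at high doses. Follow up with channel knockdown, and measure whether Go6983 and LY294002 actually reduce calcium influx.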